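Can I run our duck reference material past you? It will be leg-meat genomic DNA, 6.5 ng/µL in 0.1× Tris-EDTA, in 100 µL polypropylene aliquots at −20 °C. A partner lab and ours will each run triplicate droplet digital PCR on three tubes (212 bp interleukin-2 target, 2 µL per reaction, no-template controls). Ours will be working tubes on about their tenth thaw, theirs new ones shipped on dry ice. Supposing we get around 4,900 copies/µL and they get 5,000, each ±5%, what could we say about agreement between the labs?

A misleading agreement would require tube history to mask a real difference between the labs, which neither no-template controls nor tight triplicates would reveal. The obvious candidate is the ten thaws. Freezing can shear genomic DNA, but a copy is lost only when damage falls within the 212 bp target. Losing 5% would take roughly one break every 4 kb, far more than ten thaws of clean, buffered DNA are likely to cause.

Wall adsorption or evaporation could also shift the working tubes. A 5% change would require losing about 30 ng of the original 650 ng, or 5 µL of water. Neither is likely in well-capped, mixed tubes that are not nearly empty. A duck haploid genome of roughly 1.3 pg also predicts about 5,000 copies/µL, arguing against gross loss.

The labs could be said to agree within the stated uncertainty. Their difference is 100 copies/µL, or 2%, against a combined uncertainty of about 350 copies/µL, or 7%, assuming independent errors expressed on the same basis. The result shows no detectable effect of laboratory and handling together, though it cannot exclude a bias of a few percent or one shared by both labs.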